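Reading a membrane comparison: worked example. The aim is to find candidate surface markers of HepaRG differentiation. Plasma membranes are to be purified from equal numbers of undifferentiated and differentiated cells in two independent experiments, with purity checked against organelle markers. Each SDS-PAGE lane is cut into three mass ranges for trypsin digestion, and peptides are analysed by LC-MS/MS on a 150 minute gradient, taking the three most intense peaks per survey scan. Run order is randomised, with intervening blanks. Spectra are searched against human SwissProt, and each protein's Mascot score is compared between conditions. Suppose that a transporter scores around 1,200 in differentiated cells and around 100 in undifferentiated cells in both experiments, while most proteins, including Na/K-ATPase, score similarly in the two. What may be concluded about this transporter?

I am using an identification score as a stand-in for abundance, which works best for soluble proteins yielding many tryptic peptides. A transporter is hydrophobic and may yield few, but I am comparing the same sequence in both conditions, so that handicap is shared.

Could sampling alone produce the gap? Picking three peaks per scan misses weak peptides, and a score of 100 may represent only one or two matches. That could readily turn 100 into 200 or nothing. A score of 1,200, however, implies many good matches, perhaps fifteen or more, and the contrast appears in both experiments. Randomised order and blanks make drift and carryover poor explanations.

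I also consider whether the differentiated preparation simply contains more membrane, or different contaminants. Similar scores for Na/K-ATPase and most other proteins argue against a loading or recovery difference anywhere near large enough, and the organelle markers check purity.

I conclude that the transporter is very likely substantially more abundant in the plasma membrane fraction of differentiated cells, making it a good candidate marker. I cannot call the increase twelvefold, because scores are not proportional to amount. Targeted quantification would give its size, and staining intact cells would confirm surface exposure.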